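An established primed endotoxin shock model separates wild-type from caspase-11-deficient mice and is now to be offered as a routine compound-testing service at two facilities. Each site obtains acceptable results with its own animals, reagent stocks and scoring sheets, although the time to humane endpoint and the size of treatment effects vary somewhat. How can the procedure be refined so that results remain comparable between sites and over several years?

I would standardize the LPS challenge and the endpoint first, since these probably explain much of the difference, then track performance with shared controls.

- Buy large single lots of LPS and poly(I:C), and distribute single-use aliquots. Compare replacement lots side by side in mice, because endotoxin units do not reliably predict caspase-11 activation.
- Fix the preparation, route, priming interval and time of day.
- Titrate LPS at each site around 25 mg/kg in PBS, as the threshold may vary with colony and lot. Choose the lowest dose that reliably brings primed Tlr4 knockouts to endpoint, following them beyond 48 hours. Below that, a TLR4 blocker can pass as a caspase-11 inhibitor. Confirm that Casp11 knockouts retain an advantage, but don't lower the dose to widen it.
- Match supplier, substrain, sex, age, diet, bedding and especially room temperature. Acclimatize for two weeks and periodically refresh the knockout colonies.
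- Use one scoring sheet, temperature threshold and observation schedule, including overnight, with blinded observers trained on shared videos.
- Include vehicle and a reference inhibitor in every run, randomized across cages. Add both knockouts when qualifying lots or investigating drift, and confirm hits in Tlr4 knockouts.

Before launch, test the same coded compounds in about three runs per site and use those data to set acceptance limits. Report effects against concurrent vehicle, with confidence intervals, since absolute times will never match perfectly. Temperature and plasma IL-1β at a fixed early time add useful continuous measures and may support earlier termination.

Keep shared control charts, agree beforehand what invalidates a run, and repeat the blinded comparison annually.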